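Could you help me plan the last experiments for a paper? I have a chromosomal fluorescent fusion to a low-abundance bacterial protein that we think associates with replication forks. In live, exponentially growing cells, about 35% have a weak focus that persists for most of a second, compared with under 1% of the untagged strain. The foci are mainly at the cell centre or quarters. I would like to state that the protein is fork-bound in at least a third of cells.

Your only negative control contains no fluorophore. Unfused fluorescent protein can itself give persistent foci at those positions in around 30% of cells, so your 35% is not a lower bound. This background is not found consistently across labs, and you need to measure yours.

1. Above all, remove the target's coding sequence from the fusion, retaining its transcription and translation signals. Check that brightness and growth are comparable.
2. Score both strains in independent experiments, separating stable from transient foci. With stable fractions f for the fusion and b for the control, estimate the specific fraction as (f − b)/(1 − b), assuming independence. Distrust gaps of a few points.
3. Image tagged replisome subunits of known stoichiometry to find the fewest copies you can detect.
4. Repeat in washed stationary-phase cells kept in salts, confirming that they are not growing.

Claim replication-associated binding only if the growing fusion strain exceeds both the fluorophore-only and non-replicating controls. If there is no excess, write that binding was not detected at your calibrated limit, which leaves fewer copies or brief visits possible.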